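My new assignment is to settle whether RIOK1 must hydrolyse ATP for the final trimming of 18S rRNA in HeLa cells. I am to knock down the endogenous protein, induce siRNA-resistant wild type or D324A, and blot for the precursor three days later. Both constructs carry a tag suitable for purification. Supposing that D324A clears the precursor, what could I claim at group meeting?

I should test D324A for a single turnover before claiming anything about catalysis. My bet is that it splits ATP, given that its pocket on matured 40S subunits holds density fitting ADP and a phospho-aspartate. A routine ATPase assay can overlook products that never leave.

I'll put excess wild type, D324A and a binding-deficient control with alpha-labelled ATP, with and without particles. I'll denature samples along a time course, count all the ADP and measure free phosphate beside it. Anything above the control disqualifies D324A as a hydrolysis-free reference.

My first try after that would be bead-bound particles of both kinds from RPS26-depleted cells, given buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour at 37°C. I'll score mature/(mature + precursor) rRNA. Both nucleotides partly stimulate cleavage in such particles, so I strongly suspect that ATP binding to RIOK1 is enough for that boost.

If the blot is all I have by group meeting, I'll say that D324A supports trimming and leave hydrolysis open.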